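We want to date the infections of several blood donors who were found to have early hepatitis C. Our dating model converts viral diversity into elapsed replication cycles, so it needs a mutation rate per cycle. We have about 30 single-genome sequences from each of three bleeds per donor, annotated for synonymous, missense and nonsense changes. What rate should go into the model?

Suppose the genomes together offer T stop-creating substitutions, each with probability μ/3. Lethal stops must be new, so their expected number is N = μT/3, giving μ = 3N/T.

However, defective genomes can persist, probably by borrowing proteins from intact ones. Counting their descendants inflates μ and makes infections look too recent. Chance matches scale with (μ/3)² and are negligible among tens of genomes. Therefore, pool each donor's bleeds and count identical stops once per founder lineage, keeping every genome in T.

Host-editing hotspots do produce independent matches. Screen for them first, analyse them separately, and merge their repeats only given evidence of common descent.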